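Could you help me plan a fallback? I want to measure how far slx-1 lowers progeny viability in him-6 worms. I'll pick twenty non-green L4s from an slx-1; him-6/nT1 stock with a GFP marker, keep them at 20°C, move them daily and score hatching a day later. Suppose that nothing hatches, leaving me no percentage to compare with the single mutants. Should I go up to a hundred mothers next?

Before adding mothers, consider what they would have in common. All hundred would reach the genotype by one route, from parents carrying the same balancer. Replication averages out differences between individuals, but any influence of their shared history appears in every replicate. A larger count then makes you more confident without making you more correct.

Your shared history is nT1. The non-green worms have lost it, yet for this genotype the parents' balancer seems to matter. Double homozygotes from him-6/nT1 stocks give no viable progeny, while those from hT2 stocks give about 15–20%. Nobody knows why, and the direct comparison comes from one laboratory, with background differences not fully excluded. Still, your zero would probably overstate the lethality.

Spend the effort on building slx-1/hT2; him-6, using GFP-marked hT2. Outcross the mutations at least four times first, and freeze the stock early. Pick non-green L4s from green mothers and count hatching from that first homozygous generation only. Separately, try to propagate the doubles without a balancer, genotype the survivors, and repeat with a second allele. Until a different route has been tested, report only that no eggs hatched from nT1-derived homozygotes, and say that the balancer may contribute.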